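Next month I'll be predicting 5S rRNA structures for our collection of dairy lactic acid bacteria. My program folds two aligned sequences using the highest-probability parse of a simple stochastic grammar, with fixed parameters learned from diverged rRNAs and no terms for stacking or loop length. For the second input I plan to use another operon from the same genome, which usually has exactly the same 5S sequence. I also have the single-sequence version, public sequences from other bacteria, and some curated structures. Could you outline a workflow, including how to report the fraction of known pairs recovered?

Taking the handiest partner and reporting recovered pairs is the usual plan, but here it would worsen your structures and conceal the damage. A matching operon amounts to aligning the 5S rRNA with itself. Your kind of grammar then draws about six pairs for every five that the single-sequence version draws, and gets no more of them right overall. Recovery, or sensitivity, barely moves, while positive predictive value (PPV) loses about 10 percentage points.

Put most of your effort into finding partners. Search the public sequences for 5S homologs, calculate identity to each target, and select one between 55% and 80%, going well outside the dairy group if necessary. That should add roughly 20 points to both measures compared with folding alone. If nothing lies in that window, sensitivity still benefits from about 40% to 90%. Expect little or no gain above 90% or below 25%.

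Next, set up the evaluation on the curated structures. Both grammars must learn from one set of training structures, and only the target's pairs should be scored. Total the counts over all targets. Divide correct pairs by curated pairs for sensitivity, and by predicted pairs for PPV, and give each its own column. The ratio of sensitivity to PPV is the number of pairs called per curated pair.

Then test your installation by running each curated RNA once alone and once against itself. Resample the targets with replacement to get intervals for both measures. If PPV is the only one to go down, you are seeing the overcalling. If both hold, your model shows no sign of it and you can proceed. If sensitivity plunges, examine the implementation.

Finally, run the collection with the diverged partners you selected. Wherever a matching operon is all you have, use the single-sequence version.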